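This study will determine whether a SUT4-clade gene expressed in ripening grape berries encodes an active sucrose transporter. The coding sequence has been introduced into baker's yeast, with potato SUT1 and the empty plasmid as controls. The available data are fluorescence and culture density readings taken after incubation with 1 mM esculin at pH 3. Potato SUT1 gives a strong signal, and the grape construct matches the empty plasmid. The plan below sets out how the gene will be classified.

The candidate belongs to a low-affinity clade, yet it was assayed at a concentration suited to its high-affinity control. By v/Vmax = S/(Km + S), an illustrative Km of 8 mM gives about a tenth of maximal uptake at a substrate concentration of 1 mM, and half at 8 mM. A functional protein can therefore read as background, and the existing plate will not determine the classification.

1. Esculin will be tested at 1, 2, 4 and 8 mM, with 8 mM as the primary condition. Solutions will be inspected for precipitate, and every concentration will include the empty plasmid. Support for 8 mM is limited to sparse work on potato SUT4, and findings elsewhere are inconsistent, so the analyst must confirm it from this series.
2. The buffer will be 25 mM phosphate at pH 5 without added calcium. Both stronger acidity and high calcium can suppress SUT4 uptake.
3. Pellets from independent transformants will be shaken in 200 µL of substrate solution at 30 °C for 60 minutes, collected at 1,300 × g for five minutes, and given two 200 µL buffer washes.
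4. The outcome will be fluorescence (excitation 367 nm, emission 454 nm) per OD600, compared with the empty plasmid at the same concentration. A concentration giving reproducible separation will be adopted, after which pH will be optimized.
5. Separate incubations will contain 20 mM sucrose, glucose or sorbitol. Sucrose should cause clearly the largest reduction, although its modest excess makes complete inhibition unlikely.

The gene will be classified as active if uptake exceeds matched background and is selectively reduced by sucrose. Variant comparisons will depend on that result. Otherwise, radiolabelled sucrose uptake will precede any claim of inactivity, because extra esculin is unlikely to reveal a protein that rejects the analogue or remains inside the cell.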